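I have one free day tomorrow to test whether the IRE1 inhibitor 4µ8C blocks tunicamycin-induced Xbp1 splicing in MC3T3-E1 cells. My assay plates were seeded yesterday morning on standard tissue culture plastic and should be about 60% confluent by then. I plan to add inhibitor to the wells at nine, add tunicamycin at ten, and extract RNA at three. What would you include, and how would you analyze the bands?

Set up four groups with matched solvent and harvest them together: vehicle, inhibitor alone, tunicamycin alone, and both compounds. The comparison between the last two answers your question.

A one-day experiment with this line can mislead when it begins with passaging. Attachment and spreading trigger splicing that peaks about six hours after plating, even without trypsin, and resolves by 24 hours. Your plates will be about 48 hours old at the first addition, and you are dosing the cells where they sit. They will already have recovered, so keep your timetable.

Tunicamycin alone serves as the positive control for induction, while inhibitor alone shows any effect on resting splicing. After extraction, amplify across the 26-nucleotide intron and calculate S/(S + U), where S and U are the spliced and unspliced band intensities. Report the fraction for all four groups, and repeat on independent cultures. If tunicamycin raises the fraction and the combination brings it toward the vehicle value in healthy-looking cells, you can read that as inhibition in the usual way.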